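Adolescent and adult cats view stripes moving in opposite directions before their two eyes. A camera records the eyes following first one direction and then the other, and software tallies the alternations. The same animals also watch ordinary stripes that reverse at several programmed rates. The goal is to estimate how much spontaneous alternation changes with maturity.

First regress detected rate on programmed rate for each age. The reason follows from counting: true events at rate T, caught with probability h, plus steady false alarms f, yield M = hT + f. Hence T = (M − f)/h, using your slope and intercept.

The error, f − (1 − h)T, is positive for slow switchers and negative for fast ones, without any preferential loss of short percepts. With shared errors, raw nystagmus counts therefore probably understate the age gap, even at correlations around 0.9. Only limited human evidence supports this, so test the correction on held-out cats.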